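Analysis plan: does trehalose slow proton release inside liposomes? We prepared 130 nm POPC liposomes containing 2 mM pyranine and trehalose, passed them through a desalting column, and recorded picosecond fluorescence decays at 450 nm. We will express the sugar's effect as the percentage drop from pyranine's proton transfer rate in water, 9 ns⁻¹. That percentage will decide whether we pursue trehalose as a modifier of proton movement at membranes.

The dye is trapped, but the reference rate describes free dye. Encapsulation alone can roughly halve the rate, to about 5 ns⁻¹, probably through membrane interaction, and we would wrongly credit that drop to trehalose. Evidence for this value is thin, so we will measure sugar-free loaded liposomes at matched buffer and pH, then calculate the effect as 1 − k(sugar)/k(sugar-free). Both samples will be freshly gel-filtered, because external dye hides the slowdown. Claims about the membrane surface will require a lipid-tethered probe, since trapped pyranine does not reliably report transfer there.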